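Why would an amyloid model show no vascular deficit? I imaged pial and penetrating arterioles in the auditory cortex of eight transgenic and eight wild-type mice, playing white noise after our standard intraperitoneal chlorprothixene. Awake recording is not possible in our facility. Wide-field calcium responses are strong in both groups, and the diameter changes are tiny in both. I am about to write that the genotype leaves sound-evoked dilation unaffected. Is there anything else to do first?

Writing that would mistake a probably suppressed response for an unaffected one. Chlorprothixene can virtually abolish arteriolar dilation despite normal-looking wide-field calcium, and flat controls leave no room to detect a deficit.

Repeat both groups on about 1% isoflurane with no chlorprothixene. Dilation should survive or grow but peak later, so set your window from pilot traces. Stay below roughly 1.5%, above which smaller responses are reported. The evidence is slim and not every lab agrees, so establish that wild-type dilation clearly beats silent-trial fluctuations before comparing genotypes.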